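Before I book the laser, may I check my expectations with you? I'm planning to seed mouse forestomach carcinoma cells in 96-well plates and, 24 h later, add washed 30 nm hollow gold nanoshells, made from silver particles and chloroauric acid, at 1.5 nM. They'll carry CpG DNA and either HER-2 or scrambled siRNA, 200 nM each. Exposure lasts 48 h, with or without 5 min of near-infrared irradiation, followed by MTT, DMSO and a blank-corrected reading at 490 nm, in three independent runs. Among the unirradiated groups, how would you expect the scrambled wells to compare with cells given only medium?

The main thing to weigh is whether the carrier harms cells by itself. At 1.5 nM you have about 9 × 10¹¹ shells per mL, or roughly 100–200 µg/mL of metal, depending on wall thickness. That is a substantial dose, but gold coated with nucleic acid is generally well tolerated. The silver template is the more plausible source of toxicity, since galvanic replacement leaves some silver behind. However, washing removes soluble silver, much of the remainder is alloyed with gold, and chloride and serum proteins bind much of what escapes. Marked killing would probably need sustained release at micromolar levels, which is more a concern for poorly converted or poorly washed shells.

The cargo is also unlikely to do much. Scrambled siRNA at 200 nM can have off-target effects, but these seldom cause extensive death without a toxic transfection reagent. CpG acts against tumours mainly through immune cells, which your wells lack.

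Gold also absorbs at 490 nm, and a cell-free blank won't correct for shells held by cells. Most should leave with the medium before you add DMSO. Retention of a few percent would add roughly a few hundredths of an absorbance unit, enough to nudge apparent viability upwards but small beside a healthy formazan signal. Treated cells processed without MTT would measure that contribution.

I would expect the unirradiated scrambled wells to read close to the medium-only wells, perhaps slightly lower, at roughly 85–100% of control. I would go ahead and book the laser, using those scrambled wells as the reference for the effects of HER-2 silencing and irradiation.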